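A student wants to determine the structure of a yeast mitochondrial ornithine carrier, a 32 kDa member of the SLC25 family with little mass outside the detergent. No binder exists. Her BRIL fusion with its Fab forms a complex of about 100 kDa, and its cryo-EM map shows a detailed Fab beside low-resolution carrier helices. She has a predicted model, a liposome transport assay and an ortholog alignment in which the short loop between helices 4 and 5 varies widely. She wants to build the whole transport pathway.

**Question 1. Why is the carrier poorly resolved, and what change would help most?**

The complex is large enough to align, but its BRIL junctions probably bend, as even carefully designed ones can. The Fab dominates alignment, so the carrier is averaged over many positions. She needs a stiffer connection. Moving a relative's nanobody epitope into her carrier can provide one and bring side chains into view at much the same total mass.

**Question 2. How should she build the new sample?**

Her donor is uncoupling protein 1, which shares the fold and has a published nanobody against the loop between helices 4 and 5. Its different function is no obstacle. Her own loop is poorly conserved, but she must also establish that it has a similar length and tolerates mutation.

She superposes the donor complex on her model and exchanges the entire epitope-bearing stretch of about 20 residues. The crossovers go where the backbones agree, with helical register maintained and no linkers. She then changes surrounding residues that support the loop or contact the nanobody to recreate the donor's environment.

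To enlarge the nanobody, she gives it the framework residues through which TC-Nb4 binds the universal Fab, NabFab, while retaining its antigen contacts. She purifies the chimera, for example in undecyl maltoside, and adds the adapted nanobody, NabFab and the anti-Fab nanobody that steadies the elbow. All four must coelute before she makes grids.

**Question 3. How will she know whether to trust it, and when should she abandon it?**

Expression and transport should resemble wild type. Pilot data should show detail in the carrier's helices, since a sharp Fab does not prove rigidity. Her old BRIL map provides a check on overall conformation, and the transplanted loop must not be read as native. These checks matter because the approach has been shown on only one target. If the loop proves functionally important, BRIL remains a reasonable fallback, as it does for proteins with no suitable single-loop donor.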